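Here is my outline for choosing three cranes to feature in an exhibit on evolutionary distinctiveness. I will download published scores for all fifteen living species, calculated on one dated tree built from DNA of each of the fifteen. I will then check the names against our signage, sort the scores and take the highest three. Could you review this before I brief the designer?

Your plan is sound. A simple sort can mislead when species absent from the phylogeny receive imputed scores, which can run high or low depending on the method. Findings on those errors vary between labs, so a table like that needs checking in the clade concerned.

Here, every crane is placed by its own DNA on the same complete dated tree. All fifteen scores are calculated alike, and there are no imputed values to separate or replace. Sort the column and send the top three to the designer.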